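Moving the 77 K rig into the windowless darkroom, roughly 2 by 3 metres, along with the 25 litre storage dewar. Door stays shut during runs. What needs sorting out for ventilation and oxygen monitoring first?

Keep the storage dewar outside, fill somewhere ventilated, and bring in only about a litre. Your room holds roughly 15 cubic metres, and 25 litres makes about 17 of gas, enough to kill without warning. Even one litre lowers oxygen by about one percentage point.

Before any closed-door runs, have your safety officer approve a spill assessment and mechanical ventilation, typically 6 to 10 air changes hourly, with low-level extraction outdoors and a light-tight inlet.

Fit a fixed oxygen monitor near the rig, about a metre up, alarming at 19.5% inside and outside. Test it regularly, keep the door unlocked and have someone nearby. If it sounds, leave, and nobody enters, even to rescue. Until then, run with the door open and the rig under blackout cloth, vent uncovered.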